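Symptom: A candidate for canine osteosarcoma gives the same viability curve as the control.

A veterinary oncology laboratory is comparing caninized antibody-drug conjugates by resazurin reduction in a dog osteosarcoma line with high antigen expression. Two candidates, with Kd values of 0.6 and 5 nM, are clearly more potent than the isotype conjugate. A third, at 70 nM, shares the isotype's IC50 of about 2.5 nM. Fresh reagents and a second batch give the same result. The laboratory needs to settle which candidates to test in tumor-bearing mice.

Likely cause: The assay may be unable to detect this candidate's targeting. Potent conjugates kill through pinocytosis or free payload at concentrations where a moderate binder has hardly engaged its antigen.

Check: Calculate C/(C + Kd), with C equal to the isotype's IC50. Here 2.5/72.5 gives about 3% occupancy, ignoring avidity, against about 80% for the tightest binder. At such low occupancy, a negative result is uninformative.

Remedy: Remove the requirement to beat isotype in culture. Merely relaxing the cutoff still excludes a candidate with an overlapping curve, and that candidate may be the best in animals, where tight binders tend to be held near vessels and eliminated faster through their target.

1. Confirm internalization and specific binding of the conjugate to the dog cells, titrating well above Kd. Advance everything that passes and has acceptable conjugate quality.
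2. Keep the resazurin assay, with isotype and antigen-negative controls, as a description of payload sensitivity and background killing. If mice are limited, retain a range of affinities and epitopes.
3. Run xenografts at equimolar doses and matched drug loading, with an isotype conjugate group to demonstrate target dependence.
4. Cut the dose about threefold at a time until the candidates diverge, as high doses can make them all look equally good. Watch for regrowth over six to seven weeks.
5. Examine tumor distribution at 24–72 hours by staining for the administered IgG, using an anti-canine reagent here. Sample blood for three weeks or longer, since clearance differences may be invisible in week one.
6. Pick the candidate that combines lasting low-dose control with tolerability. Efficacy in mice does not establish safety in dogs.

Limits: Support for this approach comes from few antibodies and establishes no ideal Kd, so the low-dose groups must show whether it holds for this canine target. The advantage can be modest with topoisomerase inhibitors, and may be absent with sparse antigens, blood cancers or payloads without bystander activity.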